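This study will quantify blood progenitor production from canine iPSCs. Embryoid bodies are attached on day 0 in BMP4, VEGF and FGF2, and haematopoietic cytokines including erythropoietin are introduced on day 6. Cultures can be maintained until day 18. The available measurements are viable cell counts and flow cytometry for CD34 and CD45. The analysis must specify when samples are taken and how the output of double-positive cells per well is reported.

We will take the primary measurement on day 7, with sister wells sampled daily on days 5–9. CD34+CD45+ cells emerge around the cytokine switch and can disappear by day 9, so sampling on days 9–15 could miss them entirely. Yield will equal viable cells per well multiplied by the double-positive fraction, summed across floating and adherent cells. Floating cell abundance will not guide harvest, because it keeps rising as cultures turn erythroid. Since evidence for this timing is narrow, the daily series will confirm each line's peak for this apparently primitive population.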